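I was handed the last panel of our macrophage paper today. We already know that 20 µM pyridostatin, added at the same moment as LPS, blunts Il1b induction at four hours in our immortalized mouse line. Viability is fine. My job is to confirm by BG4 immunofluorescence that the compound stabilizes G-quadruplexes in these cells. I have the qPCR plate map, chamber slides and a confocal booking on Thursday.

A quick stain copied from that plate map could label an active compound inactive, because simultaneous LPS can wipe out the BG4 rise even while cytokine induction stays blocked. My main comparison will therefore leave LPS out. I will give resting cells vehicle or 20 µM pyridostatin for four hours, measure BG4 per nucleus, and divide the treated mean by the vehicle mean in three independent runs. Ratios consistently above one will support stabilization at our dose, though they won't tell me what persists under LPS or why Il1b falls.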